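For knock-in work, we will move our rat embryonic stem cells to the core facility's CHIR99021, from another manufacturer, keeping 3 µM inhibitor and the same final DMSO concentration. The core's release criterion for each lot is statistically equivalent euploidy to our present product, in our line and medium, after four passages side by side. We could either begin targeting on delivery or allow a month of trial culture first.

Most readers will worry that a different stock solution brings more solvent, but your final DMSO concentration is unchanged.

The weightier issue is that one maker's product is replacing another's, and a shared name leaves minor constituents uncontrolled. Some CHIR99021 can leave twice as many rat stem cells aneuploid after about three passages, with no visible decline. This catches laboratories out when they accept a product on its label and on healthy growth. Your core, however, releases a lot only after comparing chromosomes in your own cells, against your present inhibitor, for long enough to reveal the effect. That is the very test a new source needs.

I support beginning on delivery. A trial month would only duplicate the core's work. Pick your usual number of clones, note the supplier and lot, and karyotype the candidates before injection as you always would.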